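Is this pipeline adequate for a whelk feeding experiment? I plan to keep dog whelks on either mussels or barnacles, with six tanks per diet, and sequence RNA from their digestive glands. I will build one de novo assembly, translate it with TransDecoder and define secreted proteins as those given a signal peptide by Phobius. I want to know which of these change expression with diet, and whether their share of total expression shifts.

Add a step before you fix the secreted set. Some TransDecoder proteins receive an N-terminal transmembrane helix from Phobius where a signal peptide would be expected, presumably because the predicted start lies upstream of the real one. Your definition excludes them, and losing even one abundant, diet-responsive enzyme could distort the share you calculate.

Pull out all proteins with an early helix and no signal peptide. Cut each back to the methionine closest to the helix, keep a table of the altered starts, and run Phobius again. Flag those that now have a signal peptide as putatively secreted.

The problem is familiar from ribbon worm proteins chosen for their resemblance to toxins, but in an unselected snail proteome the remedy has to earn its place. Align a sample of the flagged proteins with curated homologs, and see whether those homologs are secreted and begin at about the new methionine.

If they do, put the trimming and second run ahead of your filter, and compare mussel-fed and barnacle-fed whelks using the enlarged set.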